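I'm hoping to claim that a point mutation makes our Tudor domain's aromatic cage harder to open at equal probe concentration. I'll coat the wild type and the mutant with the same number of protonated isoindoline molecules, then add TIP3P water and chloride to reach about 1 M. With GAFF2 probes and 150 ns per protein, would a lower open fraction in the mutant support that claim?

Not by itself. Started that way, isoindoline mixes unevenly despite its charge, so equal counts needn't give your cages equal exposure.

Begin with roughly 20 ns of randomly distributed probes and chloride at 1 M, omitting the protein. If they remain mixed, just switch to dispersed starts. If clusters survive, I'd first try a repulsive ring-centre dummy (Rmin = 12 Å, ε = 0.0001 kcal/mol), uncharged and invisible to other atom types. Verify its effect by repeating that box with no other change. Use the same probe model for both proteins, and compare open fractions once both bulk solutions are even.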